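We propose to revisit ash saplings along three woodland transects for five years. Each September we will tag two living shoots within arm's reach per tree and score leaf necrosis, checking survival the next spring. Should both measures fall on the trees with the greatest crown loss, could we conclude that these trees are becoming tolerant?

Your observation window stays fixed while the subject changes behind it, so later readings may describe different parts. Imaging in young pigs meets this difficulty: skull growth hides labelled brain sites from a surgical opening, and the label seems to have failed.

As crowns die, arm's reach will increasingly contain collar sprouts. Your scores could then fall with no gain in tolerance.

Very vigorous ash shoots can show much less necrosis and mortality even on highly susceptible trees. The observations are few, and establish neither a mechanism nor lasting resistance. Please tag branch terminals, replace losses with ordinary branch shoots, and record origin and leaf count. Analyse shoots with more than 20 leaves separately, and claim declining damage only if it appears among the ordinary shoots.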